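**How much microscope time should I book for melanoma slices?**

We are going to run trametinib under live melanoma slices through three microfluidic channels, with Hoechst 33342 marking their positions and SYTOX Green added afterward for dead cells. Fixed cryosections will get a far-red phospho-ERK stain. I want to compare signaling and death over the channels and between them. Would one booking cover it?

Most people would stain, mount and capture all three colors at once. However, rehydrating those sections puts both nuclear dyes in every nucleus, wiping out your channel positions and dead-cell pattern.

Book three sessions. Read SYTOX Green on the whole live slice after washing. After cutting, photograph Hoechst and the section edges completely dry. Then immunostain and photograph phospho-ERK. Fit that picture to the dry one by tissue contours, ignoring where signaling drops. The fit is serviceable, though its error isn't established. Center your phospho-ERK measurements on the dry Hoechst bands.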